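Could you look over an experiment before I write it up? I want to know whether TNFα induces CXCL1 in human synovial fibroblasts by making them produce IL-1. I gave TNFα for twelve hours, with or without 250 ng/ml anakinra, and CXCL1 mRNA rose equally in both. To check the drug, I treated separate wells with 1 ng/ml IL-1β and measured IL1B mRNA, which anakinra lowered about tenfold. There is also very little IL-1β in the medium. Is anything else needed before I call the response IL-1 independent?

Genes controlled by the same receptor can reach their maximum at very different ligand concentrations. If CXCL1 saturates well before IL1B does, the signaling that escapes anakinra could leave it fully induced while IL1B drops tenfold. Your negative result needs evidence that the drug can block CXCL1 itself. Low secretion does not settle the matter, since tens of picograms per milliliter can be enough.

1. Make a dilution series of IL-1β and measure both transcripts at twelve hours. Continue until CXCL1 is back at baseline, even if that takes you below 1 pg/ml.

2. Work out how much inhibition you need. A competitive antagonist at concentration B, with dissociation constant K, makes ligand concentration L act like L/(1 + B/K). That value must lie near the foot of the CXCL1 curve. Also locate your inhibited IL1B level on the IL1B curve, read off the equivalent dose, and see what that dose does to CXCL1.

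3. Titrate anakinra against an IL-1β dose that fully induces CXCL1 and covers what the cells might supply themselves. Select a nontoxic concentration that brings CXCL1 close to baseline. This choice matters more than any other.

4. Repeat the experiment with vehicle, TNFα and IL-1β, each with and without that concentration.

5. Knock down IL-1β as a separate test, and assay the protein in lysate and medium. Consider IL-1α too, since it shares the receptor. A partial knockdown may leave enough to saturate CXCL1.

If TNFα still induces CXCL1 fully while IL-1β no longer can, you have support for independence from the IL-1 receptor under these conditions. If only knockdown lowers it, consider incomplete blockade, intracellular action or off-target effects. For now, write that anakinra did not reduce induction, but that adequate blockade was not shown and IL-1 may still contribute.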